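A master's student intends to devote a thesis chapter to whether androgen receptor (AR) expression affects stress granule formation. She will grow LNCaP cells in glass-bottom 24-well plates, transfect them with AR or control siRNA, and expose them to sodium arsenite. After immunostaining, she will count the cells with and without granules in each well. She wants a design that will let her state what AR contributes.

**1. How should she treat and sample the cells, and why?**

She should follow assembly over time under an AR antagonist plus mild arsenite. The steps are as follows.

- Pretreat both siRNA groups with enzalutamide for 24 hours, using 10 µM as a starting concentration.
- Add 20 µM arsenite. This dose works, although it is not an established optimum.
- Fix separate wells 30, 60 and 75 minutes later.
- Stain for G3BP1 with YB-1 or YTHDF3, and compare the granule-positive fractions at each time.

Enzalutamide lowers the threshold for assembly, so the pair induces granules although neither agent does alone. Knockdown cells lag at 30 and 60 minutes, and the gap fades by 75. It also disappears above about 100 µM arsenite. The customary high dose, or one late fixation, would make the groups look alike.

**2. Which controls does she need, and what if they misbehave?**

She needs vehicle, enzalutamide alone and arsenite alone, and must confirm that only the combination induces granules in control cells. If arsenite alone induces them, she should first try a lower dose. If nothing does, she should titrate arsenite with and without enzalutamide before deciding that her cells are not sensitized. High-dose arsenite serves as a positive control that both groups can form granules.

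**3. What may she conclude from an early gap that closes?**

She cannot yet attribute it to AR. The known delay rests on one siRNA and might be off-target, so she must reproduce it with an independent siRNA and check that major granule proteins are unchanged in level. Even then, its cause would be open, with prolonged AR loss and a role for the mRNA both possible. If the checks pass, she should write that AR knockdown delays assembly under this stress, without claiming that granules require AR.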